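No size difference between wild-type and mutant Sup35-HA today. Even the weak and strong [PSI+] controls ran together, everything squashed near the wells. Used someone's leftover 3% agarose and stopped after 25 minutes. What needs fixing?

The 3% gel is too dense for Sup35 polymers, and 25 minutes is too short. Since the weak and strong controls didn't separate, today's run says nothing about your mutant.

1. Cast fresh 1.5% agarose in 1x TAE. Add SDS to 0.1% after melting so it doesn't boil over, and put 0.1% SDS in the running buffer too. The leftover gel may have had none.
2. Incubate lysates in sample buffer with 2% SDS for 5 to 10 minutes at room temperature, then load roughly 30 to 50 µg per lane. Boil one extra aliquot to mark the monomer position.
3. Run at about 3 V/cm, keeping the gel cool, until the dye is near the end. Expect a few hours, depending on the rig.
4. Transfer to nitrocellulose by capillary blotting overnight in TBS.

Check the controls first: weak [PSI+] should give larger, slower polymers than strong. Once they separate, you can trust the mutant comparison, ideally in adjacent lanes.

If material still sticks in the wells, clear the lysate for 2 minutes at about 2,000 x g and load half as much. If the smears enter but stay compressed, drop to 1.2% agarose. Spare lysate that was frozen promptly at -80 °C is usually fine for the rerun.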